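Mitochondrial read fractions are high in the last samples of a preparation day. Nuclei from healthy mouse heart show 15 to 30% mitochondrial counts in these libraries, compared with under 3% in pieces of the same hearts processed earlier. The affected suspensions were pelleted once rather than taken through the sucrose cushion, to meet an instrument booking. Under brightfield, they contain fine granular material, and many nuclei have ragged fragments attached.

The likeliest cause is mitochondrial carryover from skipping the sucrose cushion. Cardiomyocytes are packed with mitochondria, and a single spin brings many down with the nuclei, trapped among myofibrils. The granules fit free mitochondria and debris, while the ragged fragments are probably attached cytoplasm. The clean early libraries show that the hearts were fine.

Incomplete lysis from hurried homogenization may contribute, as may a longer wait before loading. To separate these, split one fresh homogenate between a single spin and the cushion, then compare with DAPI and brightfield. If the cushion removes both granules and tags, you have your answer without sequencing. If tags persist, add a few Dounce strokes or slightly lengthen lysis.

For the next preparation day, I would make these changes:

- Take every sample through the cushion, and remove the upper layers completely before resuspending the pellet. Wash in PBS with 1% BSA and 0.2 U/µL RNase inhibitor.
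- Book a later slot or process fewer samples, keeping tissue frozen until its turn. Spread experimental groups across the day.
- If time runs short, filter and wash twice at 500 g for five minutes at 4 °C, although this mainly removes free material. Sorting DAPI-positive nuclei is the better fallback if the cushion is insufficient.

The existing libraries are probably usable, since mitochondrial counts here reflect contamination rather than dying cells. Run CellBender on each raw matrix, exclude mitochondrial genes before normalization, and judge nuclei by nuclear gene counts and intronic fraction. A blanket 5% cutoff would discard most of these nuclei and could bias against cardiomyocytes. Extra sequencing can replace the lost depth if the libraries are not saturated.

Cytoplasmic transcripts will have carried over too, so check for Myh6 and Tnnt2 in fibroblasts and endothelium, using the early pieces as your reference. Include preparation method in any differential expression model, and if it coincides with an experimental group, repeat those samples with the cushion.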